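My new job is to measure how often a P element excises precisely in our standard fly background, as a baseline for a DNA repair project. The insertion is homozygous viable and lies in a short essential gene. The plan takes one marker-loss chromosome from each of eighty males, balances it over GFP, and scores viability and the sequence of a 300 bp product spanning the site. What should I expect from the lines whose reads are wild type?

Counting one premeiotic event several times is the familiar trap, but taking a single chromosome per male avoids it. I'm less comfortable with defining faithful repair by a narrow window centred on the break. The machinery that restores a chromosome can probably make mistakes beyond such a window, and every event of that sort would be tallied as a success.

So my 300 bp score can only give an upper limit on precision. Many of those lines may well be intact, but I shouldn't expect all of them to be, or even all to be viable. If I wrote off the lethal ones as background hits, I'd inflate the baseline and lose some of the most interesting repair products.

What's known is that a line retaining none of the P element can have an indel of just a few bases 1–2 kb from the site. There's too little evidence to predict a rate or a maximum distance, and extra PCRs judged on a gel wouldn't detect it.

I'll budget for roughly 5 kb of sequence per locally clean line, in overlapping pieces covering transcript, promoter and at least 2 kb in each direction. For lethal lines I'll get homozygous DNA from nonfluorescent embryos. The starting insertion stock and our background strain get the same coverage, and new changes get reamplified independently. I'll also test the lethals over a spanning deficiency and an independent allele. A line goes into the precise column only once its whole window matches the parental chromosome.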